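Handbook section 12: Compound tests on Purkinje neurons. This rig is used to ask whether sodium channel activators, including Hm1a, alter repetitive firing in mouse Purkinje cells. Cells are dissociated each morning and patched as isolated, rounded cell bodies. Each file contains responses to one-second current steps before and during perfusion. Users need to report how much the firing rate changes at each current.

Use the ordinary firing curve. In slices, step counts can overlook an activator, probably because injected current bypasses dendritic amplification of synaptic input. There, one would fix a synaptic stimulus at about 50% spike probability. These isolated cell bodies have neither dendritic trees nor working inputs, and repetitive firing is the quantity wanted.

1. Start every sweep from the same membrane potential, since voltage determines how many sodium channels are available.
2. Deliver a series of one-second steps twice before treatment, so that unstable cells can be recognized.
3. Perfuse the compound and repeat the same amplitudes, which lets each cell serve as its own baseline.
4. Count spikes with one detection rule throughout, and mark any sweep in which firing stops early. A low count can reflect depolarization block as well as weak drive.
5. Interleave vehicle recordings on the same schedule, because dissociated cells run down.
6. Report the change in rate at each current relative to vehicle. Describe it as an effect on somatic repetitive firing, since that is what this preparation measures.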